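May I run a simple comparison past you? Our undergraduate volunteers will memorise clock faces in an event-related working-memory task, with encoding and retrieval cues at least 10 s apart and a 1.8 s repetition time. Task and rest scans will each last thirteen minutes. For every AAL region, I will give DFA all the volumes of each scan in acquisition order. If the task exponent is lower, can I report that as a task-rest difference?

A DFA exponent depends on how samples follow one another in time. In visual working-memory fMRI, cutting out short, phase-locked segments and joining them generally raises it above the intact task value. You are using every volume of both scans in its original order, so there are no joins and your comparison is unaffected. Run DFA on each regional series, fit the same scales for task and rest, and compare the exponents within participants. If the task value is lower, report it as a task-rest difference, just as you planned.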